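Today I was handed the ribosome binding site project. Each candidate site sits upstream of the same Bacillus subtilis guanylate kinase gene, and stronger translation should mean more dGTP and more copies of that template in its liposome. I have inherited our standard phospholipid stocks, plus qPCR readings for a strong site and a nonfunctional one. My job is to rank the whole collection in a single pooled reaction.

Ordinarily I'd reuse our lipids and load single templates, but even charged nucleotides can reach neighboring liposomes, flattering weak sites. I'll begin with 30 mol% cholesterol to reduce permeability. That level is only a lightly tested, partial fix, so I need replicates with and without it. I'll encapsulate my two controls separately, finish thawing, then incubate them apart and mixed equally, with external DNase. If qPCR shows the nonfunctional template multiplying more beside the strong one, it's being fed. I'll use whichever membrane best distinguishes them when mixed and yields enough DNA.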